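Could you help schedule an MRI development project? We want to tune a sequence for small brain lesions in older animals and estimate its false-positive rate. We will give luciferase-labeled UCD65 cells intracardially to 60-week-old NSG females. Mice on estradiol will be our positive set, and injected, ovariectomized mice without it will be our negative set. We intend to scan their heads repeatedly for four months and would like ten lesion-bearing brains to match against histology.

Replace your negative set with age-matched mice that receive no tumor cells. Estradiol drives UCD65 metastasis in young hosts, but aged NSG mice develop it without supplementation, even after ovariectomy. Around four fifths of your intended negatives would have brain lesions, so you would score true detections as errors and tune the sequence to miss them.

1. Use injected, unsupplemented mice as your source of lesions. Allowing for age-related loss of about a third, start with 10/(0.65 × 0.8), or about 20, each given 500,000 cells.

2. Spread scanner bookings into the later months, as brain disease develops more slowly than in young mice on estradiol.

3. Expect extracranial tumors in virtually every injected animal. Head MRI will miss them, so also measure head and body bioluminescence separately against tumor-free background.

4. Euthanize at your systemic burden limit, at 15% weight loss, or for neurological deficits or impaired eating or drinking, even if scans remain.

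5. Count lesions blind on H&E sections, and judge the sequence against those counts in the matching MRI planes.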